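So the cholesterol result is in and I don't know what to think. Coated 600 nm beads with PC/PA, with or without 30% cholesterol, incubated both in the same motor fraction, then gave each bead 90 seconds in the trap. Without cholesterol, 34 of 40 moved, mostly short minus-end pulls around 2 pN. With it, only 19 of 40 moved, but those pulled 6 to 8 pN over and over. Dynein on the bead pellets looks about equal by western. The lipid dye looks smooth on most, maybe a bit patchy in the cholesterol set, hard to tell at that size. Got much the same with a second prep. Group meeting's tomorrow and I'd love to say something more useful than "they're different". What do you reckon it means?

My best bet is that cholesterol clusters dynein into teams. The same amount of motor gathered into patches leaves more bare surface, so fewer beads engage, but those that do pull with several motors at once.

The main alternative is that cholesterol changes dynein's activity or anchoring, or recruits dynactin or an adaptor, so probe your pellets for those. Uneven loading or bead clumps could also give fewer, stronger movers, since a western only reports the average. Before tomorrow, check that the strong pullers were single beads and the trap calibration holds for both sets.

Repeated pulls in one placement probably sample just the patch facing the microtubule. Retest movers and non-movers from both sets several times: lift each clear, switch the trap off briefly so it tumbles, then retrap and lower it. Switching between silent and strong would suggest patches, while always silent suggests little active motor.

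Next, I'd immunostain dynein and compare individual beads, ideally by STED or STORM. Clustering predicts similar totals per bead but tighter spots, whereas uneven loading gives bright and dim beads. Then treat loaded beads with methyl-beta-cyclodextrin, starting at a few mM, with cholesterol-loaded cyclodextrin as the control. More movers with weaker pulls, without dynein loss, would be persuasive.

For tomorrow, show the moving fractions and force histograms by prep, and leave out the patchy dye, which is too near the resolution limit. You could say: "With one placement per bead, cholesterol cuts movers from 85% to 48% but raises force three- to fourfold at similar dynein levels. I think it clusters the motors, and I'm testing that next."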